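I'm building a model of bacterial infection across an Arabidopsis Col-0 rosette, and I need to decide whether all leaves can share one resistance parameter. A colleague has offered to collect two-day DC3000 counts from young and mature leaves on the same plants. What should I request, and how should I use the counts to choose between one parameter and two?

The usual choice is to merge the parameters when wild-type counts match, but those counts can match even when a coronatine-deficient mutant grows more in young leaves. Merging could erase a real resistance difference. Laboratories disagree on this pattern, so have your colleague check it by infiltrating both strains separately, with equal day-zero counts.

Request each strain's young-minus-mature gap in mean log₁₀ CFU/cm², its confidence interval, and the age × strain test. Repeat if the intervals are too wide. If either strain shows a clear gap, keep separate parameters for the two ages.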